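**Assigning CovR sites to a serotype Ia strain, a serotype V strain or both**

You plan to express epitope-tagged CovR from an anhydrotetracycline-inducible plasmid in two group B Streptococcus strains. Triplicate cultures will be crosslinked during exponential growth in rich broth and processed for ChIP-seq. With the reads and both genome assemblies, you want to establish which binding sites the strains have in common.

**1. Induce each strain at both 50 and 200 ng/ml.** At the low dose alone, one strain can yield fewer than half as many strong peaks, making shared sites appear specific. The high dose narrows that difference but can increase background in the more phosphorylated strain, so keep both. Include untagged and uninduced controls.

**2. Measure the protein.** Assess abundance by Western blot. For phosphorylation, load 20 μg of cold, unboiled extract on a 12.5% Phos-tag gel beside a heated or non-phosphorylatable control. Reduced phosphorylation may account for a shortage of strong peaks, but so may less tagged CovR or poorer immunoprecipitation.

**3. Use the same thresholds throughout.** Enrichment above fourfold and an irreproducible discovery rate below 0.05 are suitable. Score a site as shared when each strain passes at either dose.

**4. Inspect enrichment at every site.** Treat promoter and non-promoter peaks separately, and do not read totals as activity. In group A Streptococcus, less phosphorylated CovR binds some promoters more weakly yet produces more peaks overall.

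**5. Revisit missing sites at enrichment above onefold.** Signals this faint are widespread, so class them as unresolved.

**6. Review each apparent absence.** Look for missing genes, sequence changes and unequal phosphorylation, which can hide sites in either strain. Do this even if both doses are negative, since extra induction is not established to recover sites favored by low phosphorylation.

**7. Test your strains before dropping a dose.** The relationship between phosphorylation and binding differs from one lab's results to another's. In replicates at both doses, compare abundance, phosphorylation and ChIP-qPCR at several sequence-identical promoter and non-promoter sites. Include weak sites, an unbound locus and an untagged control. This reveals a mismatch without identifying its cause.

If everything agrees within replicate scatter, use one dose. If abundance differs, equalize it and retest. If phosphorylation or enrichment differs, sequence both doses.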